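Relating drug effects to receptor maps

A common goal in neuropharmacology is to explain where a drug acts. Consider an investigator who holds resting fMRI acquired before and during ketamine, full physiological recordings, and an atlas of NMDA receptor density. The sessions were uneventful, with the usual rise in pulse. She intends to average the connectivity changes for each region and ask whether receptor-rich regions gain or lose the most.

The rise in pulse matters, because it signals that the conditions may differ in noise. Regressing out recordings can leave spatially patterned artefacts, which would enter the receptor comparison. Indeed, ketamine's predominant effect can switch from increases with physiological or tissue regression to decreases with independent component analysis (ICA) denoising.

The change map must therefore be checked first. Identify noise by spatial ICA in each run, reviewing both conditions. After matched 0.01 Hz high-pass filtering, fit noise time courses, physiological regressors and 24 motion terms simultaneously. Produce comparison maps from tissue, physiology and ICA individually, each with motion, using differences in atanh(r).

To assess regressor count, extend the tissue model with phase-randomised versions of the ICA and physiological regressors, accepting each when its absolute correlation with the original is below 0.1. Recovery of the ICA pattern points to nonspecific signal loss.

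Repeat the receptor analysis on every map. With appreciable physiological change, give the combined model priority, recognising that ICA can sacrifice neural signal and no ground truth is available. An association that changes sign must be reported as pipeline-dependent.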